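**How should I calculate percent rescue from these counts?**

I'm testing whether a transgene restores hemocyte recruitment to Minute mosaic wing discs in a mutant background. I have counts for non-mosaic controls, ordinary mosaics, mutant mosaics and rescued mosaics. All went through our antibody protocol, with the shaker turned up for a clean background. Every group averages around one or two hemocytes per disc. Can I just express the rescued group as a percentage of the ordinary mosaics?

**Best answer:** That percentage could show complete rescue even if your transgene does nothing, because your positive control is bare too. Shaking probably stripped the recruited cells. Skipping washes would instead leave noisy, loosely stuck bystanders.

Using a genetic reporter, compare fixed non-mosaic and ordinary mosaic discs across zero to five gentle, rotating 10-minute washes. Around three or four, look for controls to empty while mosaics keep cells. That unequal retention is what you are trying to rescue. Labs report mixed outcomes, so confirm the gap, then rerun all four genotypes identically.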